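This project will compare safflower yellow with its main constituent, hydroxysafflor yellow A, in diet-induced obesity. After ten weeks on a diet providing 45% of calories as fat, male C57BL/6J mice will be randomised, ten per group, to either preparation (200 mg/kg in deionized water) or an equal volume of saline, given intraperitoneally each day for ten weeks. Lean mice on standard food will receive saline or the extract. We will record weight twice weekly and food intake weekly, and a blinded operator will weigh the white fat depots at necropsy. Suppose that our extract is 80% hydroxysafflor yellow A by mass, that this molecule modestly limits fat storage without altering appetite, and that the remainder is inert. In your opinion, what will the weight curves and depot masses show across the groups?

The first thing I would weigh is the seventy or so injections each mouse receives. Repeated handling and peritoneal irritation can slow weight gain, but your saline controls get the same needles on the same schedule. That burden should lower all the curves a little without opening a gap between them.

What the controls do not share is the vehicle. At an assumed 10 mL/kg, your solution would be 20 mg/mL, or roughly 30 mM, so it is distinctly hypotonic and could irritate more than saline. However, a few tenths of a millilitre equilibrates quickly with body fluids. To mimic a fat-loss effect, it would have to cause enough sustained illness to cost grams of weight, which would probably also show up as reduced intake or adhesions at necropsy. I think that is unlikely, although dissolving both preparations in saline is an easy way to match the groups.

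The other consideration is dose. The extract delivers 160 mg/kg of hydroxysafflor yellow A, against 200 mg/kg for the pure compound. Even with a proportional response, a 10% reduction with the pure compound would become 8% with the extract, and any flattening of the dose response would bring them closer. That difference is well within the scatter of ten obese mice per group.

I would therefore expect the obese saline group to finish heaviest, with the largest white fat depots. Both treated groups should gradually diverge from it, ending modestly lighter, perhaps by a few grams as a rough guess, with similar food intake. Their depots should be smaller, with a proportionally larger change than in body weight. The pure compound may have a slight edge, but the two preparations will probably be indistinguishable. Both lean groups should remain well below all the obese groups, with the extract producing little or at most a small reduction because there is less fat storage to limit.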